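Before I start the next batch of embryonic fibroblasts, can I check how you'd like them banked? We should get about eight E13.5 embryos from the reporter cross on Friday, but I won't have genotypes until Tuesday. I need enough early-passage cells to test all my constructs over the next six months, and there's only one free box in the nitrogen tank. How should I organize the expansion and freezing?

Keep each embryo as a separate line and freeze at passage 1, choosing which to bank once the genotypes arrive.

On Friday, save tissue from each head for genotyping, cleaning your instruments between embryos. Plate each embryo into a 15 cm dish in DMEM with 10% FBS, and change the medium on Saturday. They will probably be confluent by Sunday or Monday, so plan to split them 1:3 or 1:4 then. That puts freezing around Tuesday to Thursday. If genotypes are late, freeze everything rather than passage again, since vials can wait a week at -80 °C.

Freeze 1 to 2 million cells per vial in 90% FBS and 10% DMSO, using a slow-cooling container overnight before transferring to nitrogen. In an 81-place box, I'd aim for 20 vials from each of three reporter-positive embryos and 10 from a negative littermate, leaving room for extras. That covers two reporter vials a week, with biological replicates. If fewer embryos are positive, expand them once more before banking.

Test for mycoplasma, and thaw one vial per line to check recovery and reporter signal. Use a fresh vial for each round of constructs and finish by passage 4 or 5, before senescence sets in. If you have a 3% oxygen incubator, they will keep dividing longer there.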